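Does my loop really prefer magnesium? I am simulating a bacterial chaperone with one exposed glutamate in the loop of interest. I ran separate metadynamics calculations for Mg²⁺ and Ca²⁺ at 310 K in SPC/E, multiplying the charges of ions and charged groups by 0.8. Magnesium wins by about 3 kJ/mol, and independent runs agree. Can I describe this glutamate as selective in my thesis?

You cannot yet, because using 0.8 for both ions can produce that much preference at an ordinary carboxylate. It suits Mg²⁺ but tends to underbind Ca²⁺, which seems to retain more charge near oxygen. Your repeats all share that error.

Simulate each ion with acetate using your protein protocol, biasing water coordination as well as distance. Try 0.85 for calcium and 0.80 for magnesium, apply the same factor to the acetate, and maintain neutrality. Convert to standard binding free energies, including volume and activity corrections. Adjust each factor until calcium falls within the experimental −6.8 to −2.5 kJ/mol and magnesium within −7.3 to −3.4. Vary the bound cutoff from 0.4 nm, and check that ion–oxygen distances stay near 0.23 and 0.21 nm, respectively.

Now repeat the chaperone runs with those factors. Call the glutamate selective only if its preference clearly exceeds acetate's, remembering that a kJ/mol or two settles nothing. Do run the acetate yourself, since 0.85 rests on limited fitting and lacks validation against protein affinities.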